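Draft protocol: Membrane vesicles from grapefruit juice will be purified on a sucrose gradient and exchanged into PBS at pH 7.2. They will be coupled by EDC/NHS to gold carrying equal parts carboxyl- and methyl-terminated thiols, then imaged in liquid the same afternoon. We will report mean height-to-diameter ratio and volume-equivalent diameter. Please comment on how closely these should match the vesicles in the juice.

Comments: Both numbers describe a yielding object after it has been bonded to a solid. Such bonding can pull objects out of shape and leave only pieces or a subset behind. Neither average reveals that loss, since small remnants may be quite round.

I suspect that your vesicles will read too flat and too small, perhaps with a respectable mean ratio. Exosomes behave this way on your surface, probably flattened by hydrophobic contact and direct amide links. Compared with poly-L-lysine/glutaraldehyde mica, it captures fewer, leaves them shorter and about halves their volume-equivalent diameter. Rupture or selective capture may explain the halving, and a volume correction remedies neither. The evidence is narrow and does not cover plant vesicles, so revise as follows.

1. Make mica your starting surface, despite the polycation. Apply 0.01% poly-L-lysine and then 0.2% glutaraldehyde, for 30 minutes each, rinsing with PBS after both.
2. Add 15 µL of vesicles for 30 minutes, rinse, and image under PBS within a day.
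3. Measure about 100 particles, and report their shapes as those of immobilized vesicles.
4. Compare the size distribution with electron microscopy of the same preparation. If large vesicles are absent, try another surface and use the one that agrees better.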